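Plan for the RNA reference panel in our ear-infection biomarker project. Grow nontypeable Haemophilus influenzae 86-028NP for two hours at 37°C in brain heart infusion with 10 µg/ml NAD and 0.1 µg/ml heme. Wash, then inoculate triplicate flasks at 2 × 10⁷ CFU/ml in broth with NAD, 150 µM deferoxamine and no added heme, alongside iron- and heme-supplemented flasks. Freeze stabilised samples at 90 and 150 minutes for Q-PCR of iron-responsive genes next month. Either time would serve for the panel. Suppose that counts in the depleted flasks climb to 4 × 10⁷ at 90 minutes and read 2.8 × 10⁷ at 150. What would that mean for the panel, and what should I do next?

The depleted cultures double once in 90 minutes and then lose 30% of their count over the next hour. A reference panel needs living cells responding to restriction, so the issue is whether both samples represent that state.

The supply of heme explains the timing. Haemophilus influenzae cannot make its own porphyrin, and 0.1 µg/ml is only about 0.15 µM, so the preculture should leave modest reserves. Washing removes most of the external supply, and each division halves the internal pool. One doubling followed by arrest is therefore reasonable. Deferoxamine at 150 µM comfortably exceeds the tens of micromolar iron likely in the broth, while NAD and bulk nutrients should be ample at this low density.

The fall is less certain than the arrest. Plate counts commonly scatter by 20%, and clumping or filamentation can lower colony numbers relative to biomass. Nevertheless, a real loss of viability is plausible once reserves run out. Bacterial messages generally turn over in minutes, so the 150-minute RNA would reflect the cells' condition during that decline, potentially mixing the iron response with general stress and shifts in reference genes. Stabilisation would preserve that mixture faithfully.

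The assumption so far is that damage begins when colony counts fall. Does the heme budget support that? Reserves that allow one doubling are at or near exhaustion when that doubling ends, which is about 90 minutes. Energy supply and transcription can deteriorate before a cell loses the ability to form a colony, so the earlier sample may capture the start of the same collapse. Since the reserve is laid down in the preculture, that is the step to change.

This makes the early RNA doubtful without showing it to be unusable. Knowledge that it often is, with erratic yields of total RNA and target messages, rests on a small body of experimental results and cannot be extracted from two counts. The same goes for the working dose of roughly 2 µg/ml. Comparing yields across the triplicates is a quick test.

Both the 90- and 150-minute samples are at risk, so repeat the experiment with 2 µg/ml heme in the two-hour preculture and the same depletion broth. Accept the new samples for the panel after confirming that viability lasts through 150 minutes and RNA yields are reproducible.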